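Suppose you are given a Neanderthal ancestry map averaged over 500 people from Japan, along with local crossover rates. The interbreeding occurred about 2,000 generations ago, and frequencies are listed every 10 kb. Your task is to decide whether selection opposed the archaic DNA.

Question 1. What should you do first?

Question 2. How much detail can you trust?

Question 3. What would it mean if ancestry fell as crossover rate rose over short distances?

Answer 1. Compare several callers' maps scale by scale, varying the posterior threshold. Put them on a common even grid, take maximal overlap Haar wavelet transforms, and correlate the coefficients.

Answer 2. Trust only scales where they agree, probably several megabases upward. Expect weak agreement at tens to hundreds of kilobases, since averaging cannot reveal universally overlooked tracts.

Answer 3. It would probably reflect detection bias, though that explanation remains unproven. Fewer crossovers leave longer, more visible tracts, imitating selection for archaic DNA. Check whether switching caller or threshold reverses the sign.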